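Pacing is intended to put cultured heart cells on an equal footing by making them beat at one rate. It can also erase genetic differences in beat duration, probably because each pulse cuts short the voltage drift through which those differences arise.

A metal chase is intended to reveal how fast bacteria expel a radioactive tracer. When the added metal approaches a growth-inhibiting level, label loss can slow, possibly through poisoning or internal dilution. The mechanisms differ, but in each case a step added for measurement helps to determine the answer.

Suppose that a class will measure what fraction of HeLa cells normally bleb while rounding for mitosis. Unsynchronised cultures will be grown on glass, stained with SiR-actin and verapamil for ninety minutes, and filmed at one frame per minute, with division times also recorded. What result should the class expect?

The method requires something to bind the apparatus whose behaviour is being counted. Wherever that is so, the count describes apparatus and probe together. The stain takes the place of the pulse or the chase, and the actin cortex that of the beating or exporting machinery. The direction must be learned for each system, and here blebbing should read high. Students could take it for an ordinary feature of rounding, especially as division may keep to time.

In HeLa, SiR-actin with verapamil can induce blebs within an hour, probably by stabilising filaments. Pacing and chases can be turned down, but even 100 nM SiR-actin alone can cause blebs and aggregates over six hours. Substitute SiR-XActin, which binds less tightly and stains evenly without these faults. Add 1 µM two hours before filming, use no verapamil, and keep it in the medium throughout.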